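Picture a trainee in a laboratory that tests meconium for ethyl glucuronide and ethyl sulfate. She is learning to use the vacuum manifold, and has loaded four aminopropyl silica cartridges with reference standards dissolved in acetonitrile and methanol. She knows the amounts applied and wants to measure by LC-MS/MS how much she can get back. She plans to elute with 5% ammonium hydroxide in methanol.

Should we stop her? Remember when that eluent causes trouble. If a cartridge holds meconium extract, ammoniacal methanol releases interferences with the analytes. You then need ammonia in acetonitrile for the sulfate, followed by 1% methanolic formic acid for the impurities and 3% for the glucuronide. But her cartridges received only standards and solvent, so there is no matrix to separate. She should go ahead, collect both compounds together, and compare them with an unextracted standard. She can expect nearly complete recovery, and extra fractions would only add work.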